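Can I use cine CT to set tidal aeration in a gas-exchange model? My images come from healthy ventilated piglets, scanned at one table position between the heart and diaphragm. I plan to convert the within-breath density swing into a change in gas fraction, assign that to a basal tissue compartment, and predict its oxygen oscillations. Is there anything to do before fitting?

Treat that swing as probably too small, and also fit a corrected value. In pigs, lung here gets roughly 3 HU/mm denser towards the hila, so inspiration pushes denser tissue into your plane and hides some aeration.

Use tissue change = observed change − g × d, taking inspiration minus expiration. Here g is the cranial density rise per millimetre across simultaneous adjacent slices at inspiration during ventilation, and d is caudal displacement from registered volume scans.

The correction is unvalidated and labs disagree about the gradient, so measure it in your piglets.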